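When can a bulk measurement stand for one ingredient? Virologists score non-infectious virus-like particles by how much of their structural protein, Gag, pellets from culture fluid. Yet a mutant forming no recognisable particles can give a strong band, probably because clumped Gag leaves cells on membrane scraps that also sediment.

Chemists estimate polymer on carbon nanotubes from weight lost on heating in oxygen. Polyamine-coated tubes probably burn with their coating, inflating the estimate even after a bare-tube correction. Both totals include something besides their namesake.

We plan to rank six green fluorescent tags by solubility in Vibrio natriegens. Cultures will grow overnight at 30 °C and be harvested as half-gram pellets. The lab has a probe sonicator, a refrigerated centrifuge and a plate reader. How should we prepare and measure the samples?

Any spin sorts by sedimentation, so whatever travels with the wanted material gets credited to it. Here the stowaway would be in the supernatant. Fluorescent proteins can glow while aggregated, and in E. coli sonication can shift them there, probably as tiny fragments. A poor tag would then rank too high.

Experience favours mild detergent, but labs report mixed results, and in Vibrio the bias is only a suspicion. Validate as you go:

1. Include mEGFP as a soluble control, and empty vector for background.
2. Add 4 mL of B-PER per gram of cells and rock for 15 minutes at room temperature, without sonicating.
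3. Spin above 20,000 × g for 10 minutes, and resuspend the pellet to the supernatant's volume.
4. Rank by the supernatant's share of total fluorescence, provided mEGFP extracts well.
5. Sonicate matched portions of a few cultures. Suspect aggregation in tags that extract well only that way.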